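A crystallographic fragment screen is meant to find small molecules that bind a protein. It flags electron density that departs from the average over many crystals. Leave out an enzyme's cofactor, however, and floppy loops may differ between crystals, burying real binders under false ones.

Now consider virus sequenced from the blood fed to mosquitoes. Some batches carry extra rare G-to-U changes, probably from oxidation, which pass quality filters and inflate diversity. In both cases, anything unusual gets counted, including whatever the procedure itself contributes.

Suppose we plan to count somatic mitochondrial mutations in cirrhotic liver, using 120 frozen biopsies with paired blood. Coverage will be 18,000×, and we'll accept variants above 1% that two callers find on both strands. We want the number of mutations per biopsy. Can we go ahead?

Notice that we are hunting rarities among mostly unchanged material, without knowing how often unchanged material fools us. A tiny error rate, multiplied by enough opportunities, can exceed the real signal. Our genome positions are the crystals, and repeatable misreadings are the floppy loops. Both callers see the same misreadings, so we might credit these livers with mutations they never had. As with the virus, the kinds of change offer a test, although a search for oxidation alone would miss the known troublemaker.

That troublemaker is excess T>G, of unknown origin, which can survive these filters in tumor mitochondrial calls at 1–5%. In cirrhotic liver we can only suspect it. So before counting, compare the substitution spectrum above 5% with those at 1–2%, 2–3% and 3–5%. Look for calls piling up as T>G rises, and hold the cutoff at 5% unless each added bin matches.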